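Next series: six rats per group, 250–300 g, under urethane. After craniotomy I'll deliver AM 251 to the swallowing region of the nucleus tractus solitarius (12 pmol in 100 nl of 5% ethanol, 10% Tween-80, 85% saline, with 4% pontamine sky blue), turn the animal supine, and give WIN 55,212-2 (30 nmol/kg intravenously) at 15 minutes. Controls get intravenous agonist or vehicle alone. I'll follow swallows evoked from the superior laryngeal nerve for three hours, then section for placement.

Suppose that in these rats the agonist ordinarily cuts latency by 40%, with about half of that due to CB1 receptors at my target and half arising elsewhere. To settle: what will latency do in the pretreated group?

AM 251 blocks CB1 receptors within reach of the injection. Here 12 pmol in 100 nl is 120 µM, enough to stay well above its nanomolar affinity after considerable local dilution, but far too little in total to block receptors throughout the animal. Intravenous agonist will still act at the other sites.

Could the surgery, solvent and dye damage the nucleus enough to erase the response? A slowly delivered 100 nl is an ordinary microinjection, equivalent to a sphere roughly 0.6 mm across, and the solvent dilutes as it spreads. This nucleus also relays the reflex itself, so serious damage would appear as delayed or missing swallows before the agonist is given. It is unlikely to leave swallowing intact while removing all facilitation, including the share arising elsewhere.

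With correct placement, latency should therefore still fall, by roughly 20% instead of 40%, assuming the two contributions add approximately. It should reach about 80% of baseline, against 60% with agonist alone and about 100% with vehicle, then recover as the agonist clears.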